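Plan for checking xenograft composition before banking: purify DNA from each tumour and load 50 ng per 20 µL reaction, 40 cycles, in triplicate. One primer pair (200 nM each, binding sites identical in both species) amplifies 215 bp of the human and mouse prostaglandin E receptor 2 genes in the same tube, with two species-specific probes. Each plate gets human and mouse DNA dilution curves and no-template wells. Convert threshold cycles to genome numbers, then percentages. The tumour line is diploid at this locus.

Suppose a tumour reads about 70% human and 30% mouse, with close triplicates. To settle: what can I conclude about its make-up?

The shared primers are the first thing I would examine, since they also couple the two reactions. At 200 nM in 20 µL, you have roughly 2 × 10^12 molecules of each, whereas threshold is typically reached at around 10^10 to 10^11 products. Your 50 ng supplies about 17,000 haploid genomes, and a 70:30 split puts the two targets only about 1.2 cycles apart. Both should cross threshold before primers, nucleotides or polymerase become limiting, or the products reanneal to each other appreciably. Competition could hide a species present at a percent or so, but should barely affect this mixture.

The probes and dyes can differ in brightness and binding, and the internal sequences may amplify slightly differently, but the separate species curves account for that. Moving a true 50:50 sample to 70:30 would need an uncorrected 2.3-fold bias, which is unlikely with identical primer sites and equal product lengths. A single known mixture would verify this if you wanted.

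As for handling, extraction reagents and tube surfaces have no reason to favour either species' DNA, and adsorption is negligible at this load. Carried-over salt, ethanol or other inhibitors would delay both targets similarly, largely cancelling in the ratio. What purification does discard is information about which cells the DNA came from, and necrotic, fragmented DNA will be undercounted.

You can conclude that about 70% of the amplifiable genomes in the sampled piece are human and 30% are mouse. With the line diploid at this locus, that means roughly seven human tumour cells for every three nucleated mouse cells. This is an ordinary xenograft composition, with the mouse share most likely being stroma, vessels and infiltrating immune cells, and it supports banking. Record it as an approximate cell fraction for that piece, since it does not measure mass or volume, and identifying the mouse cells would take histology.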